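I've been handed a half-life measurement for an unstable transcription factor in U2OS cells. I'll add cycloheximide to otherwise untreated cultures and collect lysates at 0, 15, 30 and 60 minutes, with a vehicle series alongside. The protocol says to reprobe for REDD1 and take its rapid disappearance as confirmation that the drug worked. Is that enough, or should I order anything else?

REDD1 can be misleading as a translation marker, so I should think about when. After three days of glutaminyl-tRNA synthetase knockdown in this very cell line, its level holds up, and phospho-eIF2α does not rise, although synthesis is about 70% lower. If I wanted to infer normal translation from an unchanged band after days of depletion, I would need to measure incorporation of labeled amino acids instead.

My cells, though, go from untreated to harvested within an hour, and the evidence I am looking for is a fall. REDD1 is very short-lived and does disappear quickly after an acute block. Seeing it drain away with cycloheximide while it persists with vehicle is a sound sign that the drug acted. If it failed to fall, I would check the stock and repeat the chase before fitting any decay curve.

There is no reason to order radiolabel for this job. I'll collect the four time points, reprobe for REDD1 as written, and fit the half-life once its loss confirms the block.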